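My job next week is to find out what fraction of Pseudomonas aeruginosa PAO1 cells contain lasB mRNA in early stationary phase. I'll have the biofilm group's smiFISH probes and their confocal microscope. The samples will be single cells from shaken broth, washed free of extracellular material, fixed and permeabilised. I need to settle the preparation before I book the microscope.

Do I need a DNase I step? These probes need one when the target lies on extracellular DNA fibres in mature, unfixed static PAO1 biofilms, which stay unlabelled until they are partly digested. But my target is inside washed planktonic cells. There will be no fibres around it, and permeabilisation already gives the probes their way in. Matrix digestion would have nothing to act on. I'll run ordinary smiFISH, set the detection threshold from my negative controls, and count the cells above it.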